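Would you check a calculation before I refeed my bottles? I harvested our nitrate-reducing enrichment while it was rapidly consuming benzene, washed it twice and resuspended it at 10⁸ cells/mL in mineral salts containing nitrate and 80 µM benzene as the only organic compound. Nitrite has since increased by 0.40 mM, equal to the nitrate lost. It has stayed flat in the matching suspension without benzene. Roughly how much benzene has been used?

The ordinary conversion is reasonable here. Nitrite misleads when a heavily diluted community grows on medium additives before its benzene degraders become active. Your cells are dense, already active and washed into medium without such additives, and the control shows no background. Nitrate is also stopping at nitrite.

Divide 400 µM by 15 for complete oxidation, or by about 10 to allow for biomass. That gives roughly 27–40 µM consumed, leaving 40–53 µM. Plan your feed around that estimate, and confirm it at your next routine benzene measurement.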